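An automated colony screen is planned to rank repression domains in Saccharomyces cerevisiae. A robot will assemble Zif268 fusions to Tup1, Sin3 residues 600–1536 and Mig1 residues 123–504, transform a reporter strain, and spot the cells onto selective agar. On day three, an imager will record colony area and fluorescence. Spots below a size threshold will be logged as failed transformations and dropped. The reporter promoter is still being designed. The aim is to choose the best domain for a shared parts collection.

Each image reading arises only after a transformant has grown into a colony, so the screen selects for growth before it measures repression. Zif268 fused to Tup1 or the Sin3 fragment can keep colonies below picking size for more than a week, even at moderate expression. The size filter would discard those fusions as technical failures. Zif268–Mig1 can grow but leave a mixture of repressed and unrepressed cells, which whole-colony fluorescence conceals.

1. Rebuild the panel on TetR, which permits normal colony growth with all three domains. This is the change that matters most. Add Cyc8 if there is room.

2. Put four tet operators in a TEF1 reporter promoter. As a starting arrangement, express each fusion from the HAC1 promoter on a centromeric plasmid.

3. Include empty vector on every plate, and report colony area for all spots before filtering.

4. Calculate fold repression as empty-vector fluorescence divided by fusion fluorescence, after correcting for background and colony size. Use the same operator-bearing reporter throughout.

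5. Run resuspended colonies through a cytometer. Expect Tup1, Cyc8 and the Mig1 fragment to perform similarly, with Sin3 less complete. Plasmid-borne TetR–Tup1 leaves somewhat fewer than one cell in ten brighter.

6. Regrow the candidates with 50 µM tetracycline and confirm that the whole population brightens.

7. If the collection needs a zinc-finger part, transform the final strain side by side with that fusion, a binding-dead version, the TetR version and empty vector, using matching reporters. If only the binding-competent zinc finger grows poorly at three days, that supports the favoured explanation, off-target silencing of genes needed for growth. If the binding-dead version is also sick, look for harm unrelated to DNA binding.

Admit a zinc-finger part only if it grows normally and represses nearly every cell relative to empty vector. Otherwise, deposit TetR–Tup1 as the standard.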